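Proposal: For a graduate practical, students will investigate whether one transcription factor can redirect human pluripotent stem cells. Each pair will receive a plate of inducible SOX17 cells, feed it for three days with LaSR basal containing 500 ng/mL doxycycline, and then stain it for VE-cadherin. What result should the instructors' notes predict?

Review: The exercise draws a broad conclusion about capability from one way of growing cells. When a response also depends on incidental handling, its absence says little about what the trigger can do.

Here the cells never leave their plate, and under those conditions SOX17 may yield fewer than 5% positives. Lines vary, and some convert well undisturbed, but students could wrongly decide that SOX17 is ineffective. Sparse replating can bring the same three-day induction to around 44% by day 5, without growth factors, so move the staining of all wells to that day. Why it helps is unknown.

Predict a possibly low score, and have the class test handling and medium before interpreting it. Each pair should replate one well on day 2 at about 18,000 cells/cm², using laminin-511 fragment, 5 µM Y-27632 and continued doxycycline. Since base medium strongly affects another factor, ETV2, assign some pairs mTeSR or plain DMEM/F12, each keeping an undisturbed well for comparison.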